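A treatment that helps in moderation can reduce useful output when intensified. Detergent, for example, is customarily added to release nuclei from tissue. In frozen shrimp digestive gland, thawing in buffer has already freed them, and the added treatment can ruin them, probably by acting on their exposed membranes.

Likewise, heat is customarily used to load doxorubicin into lipid vesicles. Surfactant vesicles admit the drug at room temperature, and heating them lowers the amount captured, probably by dissipating the gradient responsible for uptake. The mechanisms differ, but each familiar recipe pushes harder than the material can bear.

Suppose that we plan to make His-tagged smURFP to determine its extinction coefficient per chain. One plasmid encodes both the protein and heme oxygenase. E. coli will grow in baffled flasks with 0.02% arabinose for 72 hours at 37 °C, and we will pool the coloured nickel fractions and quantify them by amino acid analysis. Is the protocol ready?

Here too a vigorous setting has been inherited without a gentler trial, and may lie beyond the peak. Inducer takes the place of detergent or heat, although it probably does its harm by making chains faster than biliverdin arrives. About four fifths will be empty despite the colour, and the coefficient will come out roughly fivefold below that of a loaded chain.

Assuming one chromophore per dimer will not correct this, because occupancy varies with expression and both sites are usable. Add a culture at 0.002% arabinose, where most chains become loaded. Examine both preparations by denaturing LC-MS, summing over the elution of the apo form and the holo form, 583 Da heavier. Take the better-loaded batch, and multiply its chain concentration by holo/(apo + holo) before calculating the coefficient.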